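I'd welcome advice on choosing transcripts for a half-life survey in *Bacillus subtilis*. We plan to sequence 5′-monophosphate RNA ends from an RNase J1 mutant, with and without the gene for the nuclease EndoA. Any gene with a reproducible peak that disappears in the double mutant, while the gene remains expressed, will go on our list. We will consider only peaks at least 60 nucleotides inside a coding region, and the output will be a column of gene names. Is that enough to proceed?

The usual approach treats each peak as the cut itself, and its flaw is in the exact coordinate. In *B. subtilis* lacking RNase J1, ligation misses the 5′-hydroxyl that EndoA leaves. The monophosphate peak sits two nucleotides downstream, and sometimes four or more. Someone reporting a bond would have to locate it independently.

You are reporting gene names, from peaks at least 60 nucleotides inside coding regions. Moving such a peak by a few nucleotides leaves it in the same gene, whatever produces the displacement. Deleting EndoA also removes both its original and its shifted ends, so your comparison still picks out the right transcripts.

I would run it as you propose:

1. Normalize each library to its coding-sequence reads and call peaks in the RNase J1 mutant.
2. Keep the reproducible peaks that vanish without EndoA while the gene stays expressed.
3. Assign each to the gene that contains it, and merge duplicates.

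Label the column as genes cut in the RNase J1 mutant, and take those genes straight into the half-life survey.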